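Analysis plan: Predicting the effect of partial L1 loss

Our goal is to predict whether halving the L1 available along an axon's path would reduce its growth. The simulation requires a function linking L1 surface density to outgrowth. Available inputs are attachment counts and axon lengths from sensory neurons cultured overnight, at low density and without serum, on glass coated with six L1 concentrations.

We will calibrate the function on new surfaces, with L1 tethered by its membrane-proximal end to hexagonally spaced gold nanodots surrounded by polyethylene glycol (PEG). Ordinary glass permits substantial growth, apparently on cell-derived proteins, so the existing inputs could wrongly predict that halving L1 is harmless.

Each outcome will be modeled against 1.155 × 10⁶/d² molecules/µm², assuming single occupancy at spacing d nanometers. Because reports of masking conflict, we will measure growth on uncoated glass ourselves. Only batches whose PEG-only controls stay essentially cell-free will enter the simulation.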